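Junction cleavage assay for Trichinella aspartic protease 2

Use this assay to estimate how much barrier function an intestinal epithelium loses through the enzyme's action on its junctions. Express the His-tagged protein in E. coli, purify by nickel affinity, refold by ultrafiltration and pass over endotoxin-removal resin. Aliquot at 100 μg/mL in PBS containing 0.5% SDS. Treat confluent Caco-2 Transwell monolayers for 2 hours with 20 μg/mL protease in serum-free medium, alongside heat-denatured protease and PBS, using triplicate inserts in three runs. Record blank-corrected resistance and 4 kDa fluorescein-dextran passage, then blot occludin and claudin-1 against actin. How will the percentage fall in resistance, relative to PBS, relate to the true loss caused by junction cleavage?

Resistance responds to any route that ions can take across the monolayer, whether through opened junctions, damaged membranes or gaps left by lost cells. So we need to ask whether anything in this preparation could kill the cells, and the storage buffer can. Going from 100 to 20 μg/mL is only a fivefold dilution, which leaves 0.1% SDS, about 3.5 mM, on the monolayer. That is around or above the concentration at which SDS forms micelles in physiological salt, and roughly ten times the level at which it starts to damage Caco-2 cells. With two hours of exposure and no serum to bind it, I would expect extensive lysis and detachment. The protease itself is far too dilute to soak it up.

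Imagine that the enzyme were completely inactive. Resistance would still collapse, dextran would pour through, and occludin and claudin-1 could be lost with the solubilised membranes, which actin normalisation would not reliably correct. The PBS wells contain no detergent and would stay intact. The heat-denatured sample carries the same SDS, so it should collapse too. That would expose the problem, but subtracting it won't rescue the measurement, because both groups will be near the floor. Meanwhile, storage in 0.5% SDS may well have unfolded the enzyme, so the true cleavage could be very small.

The fall relative to PBS will therefore greatly overstate the loss caused by junction cleavage. It will probably approach 100% whatever the protease does, and cannot be converted into the true figure. Prepare the enzyme without SDS, or remove the detergent and verify its removal, then confirm activity at the medium's pH, since many aspartic proteases need acid. Repeat with a matched final-buffer control and a pepstatin-inhibited or catalytically dead enzyme, measuring LDH release alongside. Only an activity-dependent fall in viable monolayers should be attributed to proteolysis.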